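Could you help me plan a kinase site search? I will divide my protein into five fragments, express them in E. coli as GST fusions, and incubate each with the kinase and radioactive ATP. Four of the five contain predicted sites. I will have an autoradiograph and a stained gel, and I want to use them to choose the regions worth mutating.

Before dropping any negative fragment with predicted sites, make a shorter piece that retains them. A fragment can stay unlabeled while part of it labels efficiently. This is known from one kinesin fragment pair with Aurora B, so check your own protein. Assay both pieces together at matched loading, with a known substrate and kinase-dead, tag-only and no-substrate controls, however brightly other regions label. If only the known substrate labels, lower the region's priority without excluding it. If either piece labels, keep the region as a candidate until you have evidence in native protein.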